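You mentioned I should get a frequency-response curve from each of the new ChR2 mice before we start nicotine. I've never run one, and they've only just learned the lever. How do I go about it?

You'll let each mouse press for a series of frequencies, from high to low, and find the one that supports half its maximal rate. First, though, give them a few more days on FR1 at the training settings, until rates stay within about 20% for three sessions.

For the curve, keep power at the training level and fix the pulse width and train length, say 5 ms pulses in a 1 second train. Start with a five minute warm-up, then run 50, 40, 30, 25, 20, 15, 10, 5, 2 and 0 Hz for two minutes each. Going higher rarely helps, because ChR2-driven dopamine neurons follow poorly. Begin each step with three to five free trains so the mouse knows what's on offer, and separate steps with a 20 second timeout. Score only the second minute, since the first carries over from the previous step. Two passes take about 50 minutes.

Expect messy curves for a few days while they learn that the reward changes. You want a plateau at the top, little pressing at the bottom, and a few points between. If a mouse presses hard at everything but zero, lower its power. If it persists at zero too, give it more practice or longer steps. If it never plateaus, check the light output before raising power modestly. Once the curve looks good, lock that mouse's settings.

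Plot rate against log frequency, keeping zero aside as your floor, and fit a sigmoid for each mouse. Record the maximum and the half-maximal frequency, called M50. You're ready when M50 stays within about 10 to 15% over three days without a trend, which often takes a week or two. A lower M50 under nicotine suggests enhanced reward, while a changed maximum may reflect motor effects.

Measure power at the cord tip daily, since a failing cord can mimic a drug effect, and give saline injections during the last baselines so the needle is familiar before nicotine.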